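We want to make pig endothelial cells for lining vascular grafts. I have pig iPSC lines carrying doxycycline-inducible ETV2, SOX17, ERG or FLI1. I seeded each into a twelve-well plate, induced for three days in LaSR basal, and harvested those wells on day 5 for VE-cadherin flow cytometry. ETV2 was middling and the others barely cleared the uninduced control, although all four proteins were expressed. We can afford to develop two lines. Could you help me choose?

Hold off on choosing, because every score comes from unpassaged cells in one medium. In human cells, sparse replating on day 2 can lift SOX17 from a few percent VE-cadherin-positive to nearly half, with no added growth factor. Changing from LaSR basal to plain DMEM/F12 can roughly triple ETV2 conversion without a passage. The replating evidence rests mainly on one human line, so check both effects in your pig cells.

1. Start all four factors at about 10% confluence, with near-confluent wells for comparison. Record starting cell numbers.
2. Induce each in LaSR basal, mTeSR and plain DMEM/F12, keeping maintenance medium and added growth factors constant. Each factor may prefer a different base.
3. On day 2, dissociate half the wells with Accutase. Replate at about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632 and continued doxycycline. Leave the rest undisturbed, and carry uninduced controls for both.
4. On day 5, score VE-cadherin, CD34 and CD31 separately with antibodies validated for pig.
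5. Calculate yield per starting cell as (positive fraction × cells harvested) ÷ (fraction of the day 2 suspension replated × starting cells). Use a replated fraction of 1 for undisturbed wells.

Those comparisons matter most. Afterward, vary the replating density, compare three, four and five days of induction, and titrate doxycycline through 500 ng/mL and above. Expect less from longer induction than from replating. If CD31 lags, try 25 ng/mL FGF2 from day 2, but do not count on it to replace the passage. Compare maintenance media too, if your cells tolerate more than one.

Choose the two factors with the best purity and yield under their own best conditions. Confirm them in a second line, and check acetylated LDL uptake, tube formation and ICAM1 induction by TNF-α. An expressed factor that stays low throughout can go.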